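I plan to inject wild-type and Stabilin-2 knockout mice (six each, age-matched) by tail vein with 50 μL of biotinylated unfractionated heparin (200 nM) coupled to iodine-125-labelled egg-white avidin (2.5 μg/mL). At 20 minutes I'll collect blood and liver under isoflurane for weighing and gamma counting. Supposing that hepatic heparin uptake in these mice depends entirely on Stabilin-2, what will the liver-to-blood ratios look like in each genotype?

My first expectation is that wild-type liver takes up the tracer while knockouts leave it in the blood. But the counter follows iodinated avidin, so that only holds if the protein goes wherever heparin takes it. This kind of tagging works with streptavidin, which is unglycosylated, nearly neutral and cleared relatively slowly. Does egg-white avidin share those properties?

It doesn't. It has an isoelectric point near 10 and carries glycans rich in mannose and N-acetylglucosamine. The liver removes it from blood within minutes, helped by its charge and by lectins such as the mannose receptor on sinusoidal endothelial and Kupffer cells. Those routes remain in the knockout, even if heparin's own uptake depends entirely on Stabilin-2.

Could the heparin shield it? I make 2.5 μg/mL roughly 38 nM tetramer, or 150 nM biotin sites, so 200 nM heparin could occupy most sites and offset much of the positive charge. That might slow clearance, but I wouldn't expect a few flexible chains to hide all the glycans. Avidin also binds heparin electrostatically, which could encourage aggregates that the liver captures. Nor will the dose saturate these routes, since each mouse gets only about 125 ng of avidin. To preserve a clean genotype difference, avidin-driven uptake would have to be minor over 20 minutes, and it is more likely to be substantial.

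I therefore expect high liver-to-blood ratios in both genotypes, with the knockouts similar to wild type or only modestly lower. That would falsely suggest that Stabilin-2 contributes little. I would switch to iodine-125-streptavidin or directly labelled heparin, and include the labelled protein without heparin to measure its own uptake. With that tracer, your supposition predicts a high ratio in wild type and a much lower one in knockouts, approaching the background from blood retained in the liver.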